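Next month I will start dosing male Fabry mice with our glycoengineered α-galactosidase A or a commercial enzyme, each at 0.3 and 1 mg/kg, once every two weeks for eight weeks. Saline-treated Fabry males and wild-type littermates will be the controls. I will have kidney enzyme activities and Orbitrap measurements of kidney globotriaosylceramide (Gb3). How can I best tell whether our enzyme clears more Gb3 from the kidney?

Build the analysis around hydroxylation class. At both doses, expect non-hydroxylated Gb3 to drop and the mono- and di-hydroxylated forms to stay near saline levels. The total settles at roughly half of control even across large differences in kidney enzyme activity, so a tie on totals would not mean your enzymes are equivalent.

Collect positive-ion spectra from m/z 750 to 1600 and identify protonated species within 2 ppm. Treat ordinary d18:1/16:0 Gb3 as non-hydroxylated, with each extra hydroxyl adding 15.9949 Da. Quantify against an internal standard, correct for protein, and calculate three class sums per mouse.

Present those sums and the total as percentages of the saline group, with each class's share of the residual and the wild-type baseline. Sort the species again by chain length and unsaturation to verify that hydroxylation is what tracks persistence.

If plenty of non-hydroxylated Gb3 survives, look into dose and delivery. Nobody has established that splitting will separate two enzymes better, but if the hydroxylated pool is substantial and unmoved, start by comparing non-hydroxylated sums at each dose, together with the totals.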